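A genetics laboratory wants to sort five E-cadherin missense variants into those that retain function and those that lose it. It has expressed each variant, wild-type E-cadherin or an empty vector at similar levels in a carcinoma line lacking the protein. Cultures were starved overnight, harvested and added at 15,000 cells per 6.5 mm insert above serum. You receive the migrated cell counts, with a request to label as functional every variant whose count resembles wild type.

Each count arises from cells that were separated at harvest, scattered over a membrane and immediately drawn towards serum. It reflects their individual motility and whatever few contacts they rebuilt before crossing.

**1. Why might the requested labels be wrong?**

E-cadherin cannot hold a cell to its neighbours until junctions have formed. Here, even cells with the wild-type protein may travel as freely as those with empty vector. A defective variant would then resemble wild type and be labelled functional. Rescaling the counts cannot recover a restraint that never operated.

**2. What procedure would give suitable data?**

First, pilot density and settling time, choosing conditions in which wild-type cells remain viable and show E-cadherin or α-catenin at shared borders.

Second, detach every line, wash out serum and resuspend in medium free of serum, insulin and IGF1.

Third, multiply density by membrane area to find the number to seed. A starting density of 120,000 cells/cm² on 0.33 cm² requires about 40,000 cells. Use 8 µm pores.

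Fourth, leave them for 12 hours with 100–200 µL of that medium above and 600 µL below. This period of close contact without attractant is the essential change.

Fifth, fix spare inserts to record crossing so far, and move the others gently over 10% serum, keeping the top serum-free.

Finally, fix after about six hours, or 10–24 for a slow line, and divide each count by that experiment's wild-type count.

**3. What must hold before you assign labels?**

Wild-type cells must have formed junctions and must migrate clearly less than empty-vector cells. Applying this design to E-cadherin extrapolates from NECTIN1 in melanoma, so test both reference lines dense and sparse, settled and unsettled, with equal total starvation. If contacts supply the restraint, sparse or unsettled wild-type cells should approach empty vector. Only in conditions that separate the references does resemblance to wild type support retained function.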